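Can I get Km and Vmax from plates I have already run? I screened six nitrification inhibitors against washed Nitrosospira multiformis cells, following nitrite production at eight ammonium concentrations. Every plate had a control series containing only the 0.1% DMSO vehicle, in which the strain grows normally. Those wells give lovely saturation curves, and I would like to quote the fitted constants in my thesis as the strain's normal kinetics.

Best answer: DMSO at 0.1% can lower both apparent Km and Vmax by roughly 10% to a third while growth and fits look normal. Your species appears more sensitive than Nitrosomonas europaea, so quote solvent-free measurements.

Results differ between labs, so check yours. Split about four independent washed cultures, run saturating curves with and without DMSO, and calculate paired ratios for each parameter. Reuse the plates only if both 95% intervals, computed on log ratios and back-transformed, fall within your tolerance. Until then, label those constants solvent-specific and probably low.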